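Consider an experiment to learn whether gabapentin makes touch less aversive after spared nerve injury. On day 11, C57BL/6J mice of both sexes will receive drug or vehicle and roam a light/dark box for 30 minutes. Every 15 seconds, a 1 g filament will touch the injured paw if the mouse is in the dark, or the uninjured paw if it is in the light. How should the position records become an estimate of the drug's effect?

The telling detail is that both sexes will get the 1 g protocol. Under these conditions, vehicle males move progressively into the light, but females can show no detectable rise.

Start with one mouse. Its time in light combines its initial preference with any change during the session, and a total confuses the two. Divide the record into six five-minute bins, plot percent time in light by sex, and inspect the starting values. Then define:

shift = percent in bin 6 − percent in bin 1.

Now let vehicle males shift by M and vehicle females by F. If the drug removes a fraction k of each shift, a balanced pool shows a reduction of k(M + F)/2. Expect M to be roughly 15 points. With F near zero, halving the shift gives about 7.5 points in males but under 4 in the pool. Small groups can miss even the larger effect, so size them from pilot variability.

It follows that each sex needs a vehicle rise before treatments can be compared. Calculate mean shift ± t × SD/√n for its n vehicle mice. If that confidence interval lies above zero, estimate the drug-minus-vehicle shift with its own interval. This score is workable, although it is not established as a better measure of aversion. It also discards four bins, so compare the sexes through the sex-by-bin interaction in a repeated-measures mixed model.

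Finally, a shift includes whatever would have happened without stimulation. Habituation might generate the male rise, and early exploration might conceal female avoidance. Before claiming or denying avoidance, subtract the mean shift of unstimulated injured mice of the same sex. A clearly positive difference supports avoidance and makes those controls your reference thereafter. Failing that, first try 4 g every 10 seconds, after two five-minute training confinements per chamber. This works in females with inflammatory pain, but is unproven after nerve injury and may hurt the uninjured paw.

Pool only if both sexes show avoidance against controls, with similar starting preferences, shifts and drug responses. Otherwise, estimate gabapentin's effect separately wherever vehicle mice rise, and present any other sex's data as inconclusive.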